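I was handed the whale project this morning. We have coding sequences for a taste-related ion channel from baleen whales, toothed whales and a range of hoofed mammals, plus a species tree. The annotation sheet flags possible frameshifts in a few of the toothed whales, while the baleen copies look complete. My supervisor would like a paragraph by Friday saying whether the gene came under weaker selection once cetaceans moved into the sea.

The suspected frameshifts all sit on one side of the deepest cetacean split, so I may be dealing with two selective regimes. RELAX models test-branch dN/dS as reference dN/dS raised to the power K, with values below 1 meaning relaxation and values above 1 meaning intensification. Labelling all whales together gives me one K. Either group could dominate it and produce a significant answer that is backwards for the other, however well the fit converges.

First I'll verify the frameshifts, look for premature stops and broken splice sites, and place them on the tree. Different lesions in different species would suggest independent losses. Pseudogenes that still align stay in, with the damaged codons masked.

I'm fixing the groups now, before seeing any output, as baleen whales and toothed whales. I'll do the all-whale run for a provisional answer, but the paragraph depends on the two separate runs. Each takes one group, with its internal branches, as test and the same hoofed mammals as reference. The other whales stay unlabelled, and I must name the reference explicitly or they will be swept into it. Then I'll correct the p-values for multiple testing.

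If both K estimates point the same way, the pooled figure is a fair summary. Otherwise I'll describe each group, say nothing about cetaceans overall, and repeat the pooled run without the apparent driver.

Afterwards I'll compare everything with the lesion map and branch-model dN/dS. Intensification among broken genes would send me looking for misalignment or mixed regimes. Dropping the pseudogenes will test whether intact copies are relaxed too, and running related channels with identical groups will show whether the pattern is specific to this gene.

I won't subdivide down to a few short branches, where power is poor. Anything nonsignificant goes down as inconclusive, and a low K alone won't justify calling the channel nonfunctional.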